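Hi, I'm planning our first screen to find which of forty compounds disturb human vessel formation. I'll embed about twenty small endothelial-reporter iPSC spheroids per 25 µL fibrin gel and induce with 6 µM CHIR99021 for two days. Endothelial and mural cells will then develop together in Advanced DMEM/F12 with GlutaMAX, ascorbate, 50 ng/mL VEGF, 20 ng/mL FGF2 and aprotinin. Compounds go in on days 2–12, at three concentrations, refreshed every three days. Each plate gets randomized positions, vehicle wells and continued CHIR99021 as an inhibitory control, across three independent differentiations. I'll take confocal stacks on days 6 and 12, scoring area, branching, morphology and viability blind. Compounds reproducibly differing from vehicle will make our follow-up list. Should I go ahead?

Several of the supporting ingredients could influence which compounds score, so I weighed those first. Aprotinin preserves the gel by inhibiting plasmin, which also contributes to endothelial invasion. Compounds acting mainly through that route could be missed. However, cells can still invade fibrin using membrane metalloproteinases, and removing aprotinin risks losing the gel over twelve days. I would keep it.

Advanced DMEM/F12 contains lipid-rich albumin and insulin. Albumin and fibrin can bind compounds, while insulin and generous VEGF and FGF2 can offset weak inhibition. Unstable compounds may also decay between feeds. Three concentrations and repeated dosing partly cover binding and decay, and insulin is simply part of the base medium. But do the added growth factors only shift sensitivity, or could they change what the screen measures? If they only shift it, one lower dose would do.

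Principles cannot settle this, and the answer comes from what has been measured in such cultures. Networks of similar size form with no added VEGF or FGF2, but they assemble within spheroids and sprout less at first. Some compounds disturb vessels far more with the factors, and others more without them. Although few compounds have been examined, any single medium could leave real hits off your list.

Check in a small pilot that your line makes networks in basal medium. Then run all forty compounds in both basal and supplemented medium, each with its own vehicle wells, and follow up hits from either.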